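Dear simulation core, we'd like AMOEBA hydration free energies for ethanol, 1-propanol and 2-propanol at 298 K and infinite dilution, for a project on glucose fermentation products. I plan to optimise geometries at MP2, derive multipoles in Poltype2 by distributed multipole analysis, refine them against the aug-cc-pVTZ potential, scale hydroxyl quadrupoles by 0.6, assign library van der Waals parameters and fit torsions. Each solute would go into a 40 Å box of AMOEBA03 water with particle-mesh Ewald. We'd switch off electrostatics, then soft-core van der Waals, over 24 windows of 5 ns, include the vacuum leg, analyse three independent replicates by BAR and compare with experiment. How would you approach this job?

The step I would examine most closely is the scaling of hydroxyl quadrupoles by 0.6, because it is an empirical correction and need not transfer to every molecule. Its purpose is to improve hydrogen bonding and condensed-phase behaviour when gas-phase multipoles are used for simple alcohols. It would deserve fresh validation for a sugar or polyol, where neighbouring hydroxyls interact. Although your project concerns glucose fermentation, the actual solutes are small alcohols with one hydroxyl each, so they suit the correction, the library van der Waals parameters and AMOEBA03 water.

Conformational sampling is another possible weakness, particularly for 1-propanol. Its backbone barriers are roughly 3 to 5 kcal/mol, and hydroxyl rotation is easier still, so 5 ns windows across three replicates should sample the rotamers adequately. There is no internal hydrogen bond to trap a conformer or make the multipoles strongly dependent on the starting geometry.

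A 40 Å box holds roughly 2,100 waters, which is ample for these solutes. They are neutral, so the finite-size corrections needed for ions do not arise, and a single molecule has no partner with which to aggregate. Removing electrostatics, including solute polarisation as is usual in AMOEBA, before softening van der Waals interactions prevents unstable induced dipoles at overlapping sites. The vacuum leg accounts for intramolecular terms removed along the way, and 24 sensibly spaced windows should provide good overlap for BAR. The result corresponds to the usual experimental convention of equal molar concentrations in gas and solution.

I would run the job as you have described it. I am fairly confident that the risk of a misleading result is low. As a rough expectation, agreement within about 1 kcal/mol of experiment would be reasonable, with any remaining difference more likely to reflect the force field than the sampling.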